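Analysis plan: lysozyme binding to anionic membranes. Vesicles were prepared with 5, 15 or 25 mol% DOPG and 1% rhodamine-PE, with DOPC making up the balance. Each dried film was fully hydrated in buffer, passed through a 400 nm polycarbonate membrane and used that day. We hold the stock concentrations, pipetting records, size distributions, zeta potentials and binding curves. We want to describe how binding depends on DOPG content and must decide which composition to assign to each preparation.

These data arise from lipids that pass from a mixed film into buffer and then through a filter, so the assigned composition depends on whether those steps favor any lipid. Hydration and extrusion are not expected to shift this mixture detectably.

The recipe does become misleading when small vesicles are fused inside fluorinated-oil droplets and then released. That process retains DOPC and rhodamine-PE only about a third as well as DOPG, so the starting mix needs correcting. Our vesicles went directly from the extruder to the assay, and we will use their nominal compositions.

1. Calculate each DOPG fraction as moles of DOPG divided by total moles of lipid dispensed.
2. Estimate lipid concentration by rhodamine fluorescence against the matching starting suspension.
3. Confirm that sizes are comparable and that zeta potential, in a common buffer, becomes more negative with increasing DOPG.
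4. Fit each binding curve and plot apparent affinity, with its uncertainty, against 5, 15 and 25 mol% DOPG.

No retention correction will be applied.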